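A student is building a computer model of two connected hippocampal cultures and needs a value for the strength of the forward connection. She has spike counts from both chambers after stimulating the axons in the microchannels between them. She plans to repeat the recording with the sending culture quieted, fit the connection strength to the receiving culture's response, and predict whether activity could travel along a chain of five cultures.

**How should she quiet the sender?** She should apply CPP and CNQX there, 50 µM each, keeping the receiver's fluid about 2 mm higher. This blocks excitatory synapses while preserving axonal conduction.

**What could tetrodotoxin do to her prediction?** It could disable the stimulated axons despite counterflow, removing most responses. She would fit a falsely weak connection and predict that activity dies out.

**What must she verify before fitting?** Evoked responses should vanish in the sender and persist in the receiver. Normal spontaneous firing cannot show that the pathway works.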